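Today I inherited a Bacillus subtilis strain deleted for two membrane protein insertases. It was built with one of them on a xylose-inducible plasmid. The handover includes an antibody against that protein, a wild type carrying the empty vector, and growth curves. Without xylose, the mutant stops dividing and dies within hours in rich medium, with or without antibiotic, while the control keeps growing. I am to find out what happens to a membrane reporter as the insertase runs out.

Most people would wash out the xylose and sample over time, and that is my first thought too. I would hold off if the only sign of essentiality were trouble making the deletion. Recombination bias or a small fitness cost can hide a viable mutant, and then it pays to cure the plasmid and sequence the result.

Here, though, the finished strain dies when expression falls, even without antibiotic. That directly shows a continuing need for the protein. Removing the plasmid would take away its only source, so I will go ahead with depletion.

I will grow cells with xylose to early exponential phase, wash them and split them into medium with and without it. The empty-vector control gets identical handling. At each time point I will record optical density, viable counts and reporter localization, and blot for the remaining insertase. I will give most weight to changes that precede loss of viability, since dying cells can mislocalize proteins for many reasons. My figures will call these cells depleted and show the protein level beside each measurement.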